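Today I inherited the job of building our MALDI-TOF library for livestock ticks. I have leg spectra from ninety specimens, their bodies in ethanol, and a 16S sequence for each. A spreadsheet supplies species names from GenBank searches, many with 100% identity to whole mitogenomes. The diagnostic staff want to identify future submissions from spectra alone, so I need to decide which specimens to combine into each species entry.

The obvious start is to group the spectra by spreadsheet name and average them. But each name is borrowed from somebody else's record. If that record is mislabelled, my library will repeat its error with excellent scores, and nobody will be sequencing any more to catch it. Even 100% identity to a whole mitogenome leaves that possibility open.

First I will list the ticks that could occur on livestock here, with their synonyms, and mark which lack 16S or COI references. Those gaps matter because a wrong hit goes unchallenged when the right species is absent. I will collect several independent sequences per species, favouring morphologically identified vouchers, and sequence our own where necessary.

Most of my effort belongs in the next step. For each marker, I will align just the amplified region of the references and our specimens, then build a maximum-likelihood tree with bootstraps. Does each mitogenome's fragment sit among independently identified members of its species? If it joins another species or lies far from its own, it stays out until verified. I cannot call it an error yet, since it might represent a real lineage.

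From the verified records, I will calculate distances as differing sites divided by compared sites and put my cutoffs in the gap between within-species and between-species values. I will also compare each specimen with all the other records carrying its spreadsheet name. One perfect match among otherwise distant records makes that match suspect.

Then I will examine the bodies and sequence COI, which draws on different reference records. Suspected hybrids or species sharing mitochondria will need nuclear markers. Only specimens whose evidence agrees will contribute spectra, while the others remain stored under provisional names.

Before handing anything over, I will test both the sequence database and the spectral library on known ticks that I kept out of them.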